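Skimming, I'd take a normal repair score in mutant yeast to mean normal DNA repair. But the score divides colonies from cut DNA by colonies from an intact control. Controls carrying telomere repeats can fail in cells short of the helicase Pif1, probably because of those repeats, and a low count could conceal a defect.

My RNA sequencing reading has a related warning. Each sample's counts get divided by one factor, as though all genes grew in proportion to total reads. Many don't, and their leftover trends distort correlations between genes. Both methods trust a reference to behave in a way that needs testing.

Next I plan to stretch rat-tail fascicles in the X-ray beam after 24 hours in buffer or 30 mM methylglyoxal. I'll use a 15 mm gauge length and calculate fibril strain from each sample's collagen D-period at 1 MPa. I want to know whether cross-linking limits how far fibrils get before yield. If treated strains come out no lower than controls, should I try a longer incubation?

My reference goes through the treatment too. The starting period, D₀, is my control plasmid, and methylglyoxal is my mutation. As with the genes, tidy normalised numbers would hide the trouble. Unlike either case, though, I also subtract my reference, so simply dropping the division won't help.

This treatment is known to shorten D₀ by 1–2 nm, against a native extension to yield of about 2.4 nm. I could mistake starting shorter for reaching farther, and longer incubation might worsen that.

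So I'll first compare D₀ between groups. If it differs, I'll plot stress against absolute D, compare D at yield (0.2% offset), and take stiffness as the maximum slope in MPa/nm. Percentage strain goes in a supporting column.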